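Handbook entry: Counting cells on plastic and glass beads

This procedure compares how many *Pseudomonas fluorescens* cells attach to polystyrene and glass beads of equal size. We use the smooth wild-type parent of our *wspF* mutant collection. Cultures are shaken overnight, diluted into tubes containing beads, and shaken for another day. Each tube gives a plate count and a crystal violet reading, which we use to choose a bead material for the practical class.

Use ordinary total colony counts for this comparison. Separate counts of each colony type, before and after the assay, are needed when the strain is a wrinkly matrix overproducer. Such cultures can acquire a large smooth minority within two days, probably because suppressor mutants escape the cost of excess matrix. The smooth parent used here has no such excess to shed, so that cause is absent.

1. Start three shaken overnight cultures from separate colonies. Independent cultures show how much attachment varies between biological replicates.
2. Mix each culture and dilute it 1:100 into two tubes, one with two polystyrene beads and one with two glass beads. Sharing an inoculum keeps the comparison fair.
3. Shake for 24 hours at 28°C alongside uninoculated tubes of each material. These controls reveal contamination and supply staining blanks.
4. Rinse the beads gently in sterile buffer, so that cells carried over in the broth are not counted as attached.
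5. Vortex one bead from each tube in 1 mL of buffer. Keep the time and speed constant, because both affect recovery.
6. Spread 0.1 mL portions of tenfold dilutions, incubate, and count all colonies on plates bearing 30 to 300. This range limits both sampling noise and crowding.
7. Calculate colony-forming units (CFU) per bead as colonies × dilution factor × recovery volume / plated volume. This scales the plated sample up to the whole harvest.
8. Stain the second bead with 0.1% crystal violet for 15 minutes, wash three times, elute in 95% ethanol, and read absorbance at 590 nm. Subtract the matching blank, since the materials may retain different amounts of dye.
9. Compare the materials within each starting culture. Report total CFU and absorbance separately, because the stain also detects matrix and dead cells.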